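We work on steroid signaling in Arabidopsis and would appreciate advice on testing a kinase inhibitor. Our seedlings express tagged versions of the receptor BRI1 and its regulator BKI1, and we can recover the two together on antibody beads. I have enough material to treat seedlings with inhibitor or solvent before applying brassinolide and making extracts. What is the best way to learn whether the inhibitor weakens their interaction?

Most people would compare the two hormone-treated samples and look for lost BKI1. However, brassinolide itself releases BKI1, so blocking that step could leave more bound than solvent does. Such differences can persist through extraction and precipitation.

Start with a hormone-only time course. At a time when release has finished, compare solvent and inhibitor with and without hormone in three independent batches. Normalize BKI1 to precipitated BRI1, setting resting solvent to 1. If the inhibitor leaves resting binding intact but moves the stimulated-minus-resting difference from negative toward zero, it prevents release, though not necessarily directly.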